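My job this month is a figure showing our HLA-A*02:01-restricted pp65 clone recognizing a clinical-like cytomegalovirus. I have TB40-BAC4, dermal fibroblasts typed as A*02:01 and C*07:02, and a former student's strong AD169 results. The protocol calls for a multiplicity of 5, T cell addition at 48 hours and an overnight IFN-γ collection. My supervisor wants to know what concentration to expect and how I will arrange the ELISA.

Most people would trim the AD169 figure a little and count on IFN-γ pretreatment to make up the gap. I should instead warn that the result could be background, with or without pretreatment. Of the four classical immunoevasins, TB40-BAC4 has only US11, but that may be enough once AD169's oversized pp65 delivery is gone.

I'll load the test supernatants neat and serially dilute only the positives. Uninfected, peptide-loaded and AD169 targets will all come from this dermal line. I'll also borrow a C*07:02-restricted IE-1 clone, boosting its targets with 300 U/mL IFN-γ for 72 hours before infection and washing before co-culture.

My readout is (infected − uninfected) / (peptide-loaded − uninfected). Zero for pp65 suggests poor presentation if peptide and the IE-1 clone both work. Two peptide-only responses would send me to IE-1 staining.

Labs disagree here, and engineered pp65 effectors present from infection can give clear signals. Before promising the figure, I'll try earlier addition, other doses and other effectors, changing one at a time with a single stock.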